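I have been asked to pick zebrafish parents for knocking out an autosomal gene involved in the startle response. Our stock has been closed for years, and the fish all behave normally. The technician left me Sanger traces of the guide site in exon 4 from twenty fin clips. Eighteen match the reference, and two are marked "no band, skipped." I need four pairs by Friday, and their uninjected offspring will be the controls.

What do those traces establish? Each shows that at least one chromosome matches. A chromosome lacking a primer site contributes nothing, so a deletion carrier reads as perfectly wild type. Normal behavior would not expose a recessive allele either.

The skipped fish might be homozygotes. I will repeat exon 4 and a neighboring exon alongside an unlinked control. If only the control keeps working, I will map the gap with amplicons along the gene and sequence cDNA across it.

Whatever those two turn out to be, I need to count copies in all eight parents. I will run digital PCR for exon 4 against a single-copy autosomal reference, checking the assay on DNA of known copy number. A ratio near 1 passes, and a ratio near 0.5 excludes the fish. Otherwise I could breed mutants into my controls, or mistake an edit opposite a deletion for a homozygous edit.

Cleared fish will go into single pairs, and I will recheck offspring copy number and startle responses before pooling families.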